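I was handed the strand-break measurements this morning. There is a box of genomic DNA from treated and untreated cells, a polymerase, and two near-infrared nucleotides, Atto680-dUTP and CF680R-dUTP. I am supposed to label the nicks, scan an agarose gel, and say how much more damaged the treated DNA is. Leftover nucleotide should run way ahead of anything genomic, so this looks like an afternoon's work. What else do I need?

On reflection, that separation only deals with the nucleotide itself. The stocks may also hold fluorescent contaminants that end up exactly where my DNA does, inflating incorporation and flattening the treatment effect. I should expect this with CF680R and with some Atto680 batches. I will therefore spin every stopped reaction through a P30 gel-filtration column before loading, controls included. I have no reliable figure for the background, so I will run full-dye reactions lacking DNA or polymerase, both spun and unspun. The spun ones must be nearly dark before I trust any band.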